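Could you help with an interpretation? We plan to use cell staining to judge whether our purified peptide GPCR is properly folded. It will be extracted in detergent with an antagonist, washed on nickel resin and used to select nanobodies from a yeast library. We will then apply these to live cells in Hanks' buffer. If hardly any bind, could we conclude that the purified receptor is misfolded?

You couldn't. Your test leaves out something that accompanied the protein through its preparation. Binding often relies on a third party that adds contacts or steadies a shape, and sound proteins can look defective without it. Trimers of the scaffold protein gephyrin, for instance, fail to hold a shortened partner in plain buffer but assemble with it when given brain lipids, probably because these favour a necessary self-contact.

Your equivalent of the lipid may be the antagonist. The stain could undercount clones that recognise correctly folded receptor, and you might abandon a good preparation.

Even after thorough washing, selection can yield nanobodies that bind the outside of cells only when a certain ligand is present. Nobody has established whether leftover drug or a detergent-specific shape is responsible. Give every clone wells with vehicle, your extraction antagonist, an agonist and two other antagonists of different sizes. Preincubate cells at 10 µM for 30 minutes at 4°C, and keep ligand saturating until they are read. A rescued clone recognises a surface that cellular receptor really presents. Try the remainder on permeabilized cells, since they may bind the inner face.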